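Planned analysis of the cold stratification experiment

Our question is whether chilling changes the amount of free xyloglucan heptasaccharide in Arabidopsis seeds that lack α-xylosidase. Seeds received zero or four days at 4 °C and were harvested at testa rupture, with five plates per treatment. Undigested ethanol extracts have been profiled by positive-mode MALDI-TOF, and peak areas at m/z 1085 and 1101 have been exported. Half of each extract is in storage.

The treatment comparison will use high-resolution negative-mode LC-MS/MS of the stored halves. Counting 1101 as a potassium adduct could overstate the unmodified sugar, because such seeds can accumulate an oxidized form whose sodium adduct overlaps it.

We will measure the metal-free ions at 1061.341 and, 15.995 Da higher, 1077.336. Reducing-end oxidation will be accepted when the latter yields 941, a 136 Da cross-ring loss replacing the normal 120 Da. Each form will be a separate outcome, normalized to sucrose if chilling leaves sucrose unchanged. Signal ratios will not be treated as molar ratios.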